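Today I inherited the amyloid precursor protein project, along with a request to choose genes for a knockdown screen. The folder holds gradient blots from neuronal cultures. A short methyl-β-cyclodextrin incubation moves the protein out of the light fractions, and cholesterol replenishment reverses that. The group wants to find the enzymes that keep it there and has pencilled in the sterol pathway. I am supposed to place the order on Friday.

Before choosing genes, I need to measure phosphatidylcholine and sphingolipids alongside cholesterol. A mild incubation can lower the first two and dislodge a protein without visibly changing bulk cholesterol. Replenishment could still work by making up for lost membrane order, so these blots might send me after the wrong pathway.

I'll collect detergent-free membranes from vehicle, treated, replenished and time-matched recovery cultures on three separate occasions. Mass spectrometry of the lipid extracts will give amounts that I can express per milligram of protein, and 1 − treated/vehicle will give each loss. I'll run matching gradients however the cholesterol comes out.

If only cholesterol drops, and replenishment normalizes both its level and flotation, a sterol panel is reasonable. If other classes drop, their enzymes belong on my shortlist too. Overshoot after replenishment would make me suspect compensation.

Other groups see differing patterns, so I have to find ours. I won't discard cholesterol on a flat bulk reading, which could hide surface depletion. A pilot with reduced cholesterol synthesis should come before the full order.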